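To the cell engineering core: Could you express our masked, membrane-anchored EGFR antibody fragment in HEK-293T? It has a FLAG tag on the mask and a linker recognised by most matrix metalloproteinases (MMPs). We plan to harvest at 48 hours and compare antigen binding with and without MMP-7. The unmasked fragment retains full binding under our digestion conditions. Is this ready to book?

Reply: Most people would worry about MMP-7 damaging the fragment itself, but your unmasked control settles that. Our concern is that your reference sample is defined only by what you leave out. If its surroundings provide the same input, it is already partly treated, and the treatment looks less important than it is. Electrophysiologists meet this with the channel TRPM2, which stays inactivated in an ordinary calcium-free wash, probably because trace calcium holds it there.

Your protein will spend up to two days on cells with proteases of their own. Any cutting will raise undigested binding and could make you abandon a sound mask.

HEK-293T expresses MMP-2, -11, -15, -16 and -17, which can be enough for nearly complete activation. Experience is mixed between labs, so book a pilot first. We would blot undigested cells for FLAG and for the fragment, looking for a smaller band that has lost the tag. Please also send a version with a length-matched 3C protease linker, to show how well an uncut mask performs.

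If cleavage is substantial, expect only partial masking from the inhibitor marimastat. Removing all five genes can eliminate the background. Allow us several weeks to electroporate Cas9 with three guides per gene, sort single cells, sequence every locus and confirm normal production.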